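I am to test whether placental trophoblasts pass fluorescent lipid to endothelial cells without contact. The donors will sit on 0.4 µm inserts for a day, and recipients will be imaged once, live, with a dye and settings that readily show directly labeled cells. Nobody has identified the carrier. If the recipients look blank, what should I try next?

I might blame fixation for extracting the lipid, but these cells will be imaged alive. What concerns me more is that the readout lies beyond a barrier whose permeability to my cargo is untested. Failure to arrive then looks just like absence. Nematode larvae can appear to lack a protein simply because their cuticle has not been digested enough to admit antibodies.

My membrane could be excluding large vesicles or released droplets. I would underestimate transfer and might start chasing cell junctions for nothing.

Such inserts can miss neutrophil lipid transfer that conditioned medium reveals. I do not know that trophoblasts behave alike, so I will pair the formats from the outset. I will collect 24-hour medium from washed donors, spin at 300 × g for five minutes, and keep floating lipid. Recipients will get it either unfiltered or passed through a 0.4 µm filter. Signal lost on filtration would suggest large carriers, provided that albumin-bound probe alone does not stick to the filter.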